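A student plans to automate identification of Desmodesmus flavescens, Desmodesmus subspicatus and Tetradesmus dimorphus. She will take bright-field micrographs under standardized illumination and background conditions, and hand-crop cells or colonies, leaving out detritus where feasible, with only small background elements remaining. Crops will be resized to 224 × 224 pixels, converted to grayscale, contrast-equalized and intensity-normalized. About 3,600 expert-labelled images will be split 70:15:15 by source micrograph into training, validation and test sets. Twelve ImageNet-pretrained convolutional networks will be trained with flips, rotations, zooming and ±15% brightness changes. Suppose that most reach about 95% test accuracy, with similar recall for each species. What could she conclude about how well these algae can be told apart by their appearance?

Let's start with what the networks get to see. With three species and similar recall, 95% is far above what guessing or favouring the commonest class would give. Because we split by source micrograph, neighbouring crops from one field cannot appear in both training and test sets, which closes the most obvious route to memorisation.

Could the networks be reading debris or lighting instead of algae? For that to explain the result, those cues would have to identify the species in nearly every crop, across separate micrographs. Here illumination and background are standardized, most detritus is cropped away, colour is removed, intensity is normalized and brightness is varied during training. Some background texture could survive, but the cells dominate the images, and scraps of debris are unlikely to support 95% accuracy. We also have a ready biological signal: Tetradesmus dimorphus has pointed, spindle-shaped cells, while Desmodesmus cells are more rounded and often bear spines. Outline, spines and colony arrangement can all survive this processing.

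We should also ask how far the images represent each species. These algae change form with growth conditions and grazing, and hand-cropped, expert-labelled specimens may favour recognisable examples. That could lower accuracy in other strains or in pond samples, but it does not undermine the distinction within the material photographed.

So she can reasonably conclude that these three algae are readily distinguished by their appearance in grayscale bright-field images under her conditions, with about one error in twenty on roughly 540 test images. Success across most of the twelve networks shows that this does not depend on one particular architecture. Morphology is the likeliest basis, and independent cultures or field samples would be needed only to extend the claim to those settings.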